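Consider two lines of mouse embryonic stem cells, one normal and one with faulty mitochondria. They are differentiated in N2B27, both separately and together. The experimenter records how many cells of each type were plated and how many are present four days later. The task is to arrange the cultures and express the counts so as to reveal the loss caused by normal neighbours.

Most people would pack the wells to intensify rivalry. However, let mutants multiply G-fold alone and C-fold in equally dense mixtures. If neighbours remove a fraction E of their yield, C = G(1 − E), giving E = 1 − C/G.

That removal requires external L-proline to repress the mutants' protective stress response. More cells probably leave less proline, so C approaches G and E shrinks. Hence, begin around 20,000 cells/cm² with fresh medium containing 0.2 mM proline daily. Published findings are inconsistent, so test twofold steps either way, maximising E while monocultures thrive.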